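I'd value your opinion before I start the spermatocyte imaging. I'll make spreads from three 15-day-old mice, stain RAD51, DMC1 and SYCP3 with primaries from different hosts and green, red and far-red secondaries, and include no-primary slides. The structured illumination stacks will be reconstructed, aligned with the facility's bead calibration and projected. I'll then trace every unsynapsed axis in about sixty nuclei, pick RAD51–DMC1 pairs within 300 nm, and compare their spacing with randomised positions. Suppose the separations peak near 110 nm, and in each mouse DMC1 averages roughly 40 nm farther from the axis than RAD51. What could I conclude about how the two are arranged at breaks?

Both measurements compare centres of foci in separate colour channels. Centres can be located more precisely than the roughly 100 to 130 nm resolution of structured illumination, so a 40 nm average difference is measurable.

The first concern is residual chromatic shift. Bead calibration typically leaves errors of roughly 10 to 30 nm, well short of 110 nm. Moreover, a shift has a fixed direction locally, whereas axes run in all directions and foci lie on both sides. It would move some DMC1 foci outward and others inward, largely cancelling over sixty nuclei. It could inflate unsigned distances for foci almost on the axis, but producing 40 nm that way would require gross misregistration, visible as RAD51-to-DMC1 vectors sharing one direction across the image.

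The second concern is chance pairing, since both proteins crowd along axes and the 300 nm limit selects neighbours. Randomisation addresses this provided the shuffled foci stay near the axes. Chance pairing would also not explain why DMC1 is consistently the outer partner.

Given an excess over that random expectation, the reasonable conclusion is that RAD51 and DMC1 form adjacent, spatially offset domains at repair sites, with RAD51 typically nearer the unsynapsed axis and DMC1 farther out. This argues against a uniformly mixed filament. The 110 nm spacing and 40 nm difference are compatible because pairs can lie obliquely to the axis, although both are projected distances in spread chromatin. The images alone do not establish which protein lies nearer the 3′ end, or whether both occupy the same resected strand.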